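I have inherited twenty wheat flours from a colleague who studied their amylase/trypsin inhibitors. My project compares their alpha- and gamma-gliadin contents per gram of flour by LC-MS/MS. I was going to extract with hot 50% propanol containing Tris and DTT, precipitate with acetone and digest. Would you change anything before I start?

Your analytes are gliadins, which dissolve well in aqueous propanol, so keep your plan. Trouble arises when the salt-soluble inhibitors are the target. For those, this workflow can give lower totals than ammonium bicarbonate, especially for 0.19 and 0.53, even with excellent bulk recovery. Evidence across laboratories is mixed, so test both extractions if you ever add them. They contribute nothing to your gliadin figures. Treat all twenty flours identically, use peptides specific to each gliadin type, and re-extract a few residues as a routine recovery check.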